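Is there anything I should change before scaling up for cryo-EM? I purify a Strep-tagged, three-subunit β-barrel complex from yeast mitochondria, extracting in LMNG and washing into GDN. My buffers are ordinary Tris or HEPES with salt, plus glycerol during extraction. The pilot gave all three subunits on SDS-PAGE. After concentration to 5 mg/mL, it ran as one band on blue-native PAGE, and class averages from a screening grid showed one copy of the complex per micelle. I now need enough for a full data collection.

Best answer: Scale up what you have.

The thing to rule out with detergent-extracted barrels is artificial pairing. Surfaces exposed after extraction can stick together, wasting particles and confusing the interpretation of conformation. When that happens, it is worth trying 200 mM arginine from solubilization through affinity elution. However, your class averages show one copy per micelle, and your concentrated sample gives one native band. Your preparation is already monomeric, so an additive has nothing to correct.

Keep your pilot's exact conditions wherever they differ from this typical procedure, and work in the cold.

1. Resuspend the membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. Add LMNG last, to 2%, and mix for 1.5 hours. Scale by increasing the volume, so that the ratio of detergent to protein stays the same.
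2. Clarify the extract by centrifugation and bind it to Strep-Tactin, increasing the amount of resin in proportion.
3. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.02% GDN.
4. Elute with 2.5 mM desthiobiotin in the wash buffer.
5. Run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Split the sample between runs if it would overload the column.
6. Pool the peak and concentrate it to the 5 mg/mL that worked before.
7. Repeat both gels as routine batch checks, freeze grids, and look at the first class averages before committing to a long session.

If the large batch looks like the pilot, go ahead and collect.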